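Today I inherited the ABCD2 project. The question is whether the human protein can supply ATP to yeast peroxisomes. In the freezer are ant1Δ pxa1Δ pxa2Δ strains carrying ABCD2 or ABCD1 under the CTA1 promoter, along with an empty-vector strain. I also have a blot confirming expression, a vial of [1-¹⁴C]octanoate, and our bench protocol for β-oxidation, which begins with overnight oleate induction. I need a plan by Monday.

I should grow these strains on ethanol with no added fatty acid. Our protocol would supply them with oleoyl-CoA, a good ABCD2 substrate that apparently competes with ATP, and washing would not undo the masking. ABCD1 prefers longer chains and would still work, making a false negative look convincing. I can afford weaker induction because ethanol leaves enough β-oxidation capacity to measure.

1. I will preculture each strain for at least 24 hours in selective 0.5% glucose medium. CTA1 is active without oleate, so the plasmids can stay.
2. I will grow the main cultures overnight at 28°C in 2% ethanol, 6.7 g/L yeast nitrogen base, 1 g/L yeast extract, 25 mM potassium phosphate at pH 6, and required supplements. Tween 80 stays out because it is an oleate ester.
3. I will wash the cells and suspend them at an OD600 of 1 in glucose-free 9 g/L NaCl.
4. I will dilute them tenfold into saline with 50 mM MES at pH 6 and 10 µM labelled octanoate, seal the vials, and allow one hour at 28°C.
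5. I will stop with perchloric acid and collect CO₂ in NaOH overnight. My rate is (labelled CO₂ + acid-soluble products) / (time × cell number), and my baseline is empty vector from the same medium.

What would convince me? Competition has not been shown with purified protein, and switching carbon source also changes expression and metabolism. I will run parallel cultures with oleate added, where competition predicts a smaller gain.

The case for ABCD2 rests on oxidation, which needs CoA too, so I will follow a positive with peroxisomal ATeam readings in MES with 2% glucose. After background correction, I will subtract the nonbinding sensor's 527/475 nm ratio from the active sensor's ratio. A cytosolic sensor will tell me whether ATP outside the organelle is comparable between strains.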